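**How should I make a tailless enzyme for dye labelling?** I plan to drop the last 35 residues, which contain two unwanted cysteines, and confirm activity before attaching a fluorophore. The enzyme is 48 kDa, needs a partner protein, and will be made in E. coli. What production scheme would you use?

**Best answer:** You're trimming one member of an assembly, and such pieces often underperform without the contacts that normally support them. Malaria coat protein on beads, for example, understates how well antibodies promote engulfment of real parasites, possibly because its native packing is lost.

Make your fragment in isolation and you might abandon a usable design. Though evidence is limited, deleting a tail can leave an enzyme that binds added partner but is active only if co-expressed with it. The partner probably stops the fresh protein from aggregating. Showing that mixing works at full length won't catch this.

So co-express the tailless construct itself with its partner. Use an N-terminal tag, remove aggregates by gel filtration, and top up the partner until the rate levels off. Compare against an equal concentration of co-expressed full-length enzyme.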